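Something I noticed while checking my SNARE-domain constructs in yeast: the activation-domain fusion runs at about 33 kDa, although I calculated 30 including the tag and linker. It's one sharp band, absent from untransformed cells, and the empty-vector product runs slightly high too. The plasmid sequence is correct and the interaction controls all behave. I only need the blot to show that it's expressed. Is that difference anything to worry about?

No, a band at 33 kDa for a predicted 30 is well within what you'd expect from SDS-PAGE. Migration depends on charge and SDS binding as well as mass, and acidic activation domains often run a little slowly. Prestained markers can also be off by a few kilodaltons. Your empty-vector product runs high too, which points to the shared vector-encoded portion or the ladder as the source of the offset.

With a correct sequence and a single sharp band that's absent from untransformed cells, you have good evidence that the fusion is expressed. There's no need to repeat the blot or remake the construct.

For the figure, show the untransformed and empty-vector lanes beside the fusion, mark the ladder positions, and name the antibody. The legend could say, "The activation-domain fusion (predicted mass 30 kDa) migrated at approximately 33 kDa." Keep the uncropped image, since many journals ask for it, and carry on with your interaction assays.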